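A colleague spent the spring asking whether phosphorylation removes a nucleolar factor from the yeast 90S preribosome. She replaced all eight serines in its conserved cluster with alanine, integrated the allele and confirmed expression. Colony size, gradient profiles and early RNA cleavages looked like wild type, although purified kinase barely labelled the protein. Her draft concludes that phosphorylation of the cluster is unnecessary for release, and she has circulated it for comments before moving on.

The conclusion goes beyond these data. Phosphorylation could be dispensable, but eight substitutions could also have weakened attachment so that the factor does its job and drops off without a signal. Both explanations predict healthy cells and little labelling. A mutant lacking only the principal targets might keep its hold and become trapped, which is why such alleles belong in the first round.

She should pick a core using the kinase motif, conservation and any mapped sites. She should then make alanine versions of that core, overlapping pairs inside it, the core plus a neighbour, and the remaining serines alone, together with a glutamate core. Without an obvious core, she can mutate the first, middle and last four serines.

All should go through her assays beside wild type and the existing allele. A subset that stays on particles and delays cleavage, despite accepting more phosphate than the eight-site protein, would point to a bypass. Salt extraction would then test for weaker attachment. That check is needed because this explanation derives from one factor whose affinity was not measured. For now, the draft should call the question unresolved.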